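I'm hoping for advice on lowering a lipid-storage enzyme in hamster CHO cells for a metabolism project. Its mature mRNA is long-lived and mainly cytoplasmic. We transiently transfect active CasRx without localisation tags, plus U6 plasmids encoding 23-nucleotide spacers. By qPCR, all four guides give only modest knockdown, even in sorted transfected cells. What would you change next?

Keep your untagged CasRx and get more guide into the cytoplasm, since U6 leaves most of it in the nucleus. For capped, exported guides, clone the human U1 promoter, a starting adenosine, the direct repeat and your spacer, followed by U1's native downstream region and 3′ box. Include none of the snRNA body, meaning no stem-loop 4 and no Sm site, which causes re-import. The benefit is established only in human lines, so compare both promoters in your CHO cells, using identical spacers and a non-targeting control for each.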